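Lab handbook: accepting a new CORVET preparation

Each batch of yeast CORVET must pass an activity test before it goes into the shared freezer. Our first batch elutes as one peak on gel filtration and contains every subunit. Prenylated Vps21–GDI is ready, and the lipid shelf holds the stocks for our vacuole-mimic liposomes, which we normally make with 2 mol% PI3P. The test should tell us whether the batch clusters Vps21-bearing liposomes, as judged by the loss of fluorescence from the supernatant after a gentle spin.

The figure to notice is 2 mol% PI3P. That suits HOPS, but yeast CORVET needs roughly five times as much to tether efficiently, so our usual liposomes could make us discard a good batch.

1. Raise long-chain PI3P to 10 mol% and lower dilinoleoyl PC to 37.6 mol%. This is the change that matters most, so order enough PI3P beforehand.
2. Complete the mixture with, in mol%, 18 dilinoleoyl PE, 18 soy PI, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. High PI3P will not rescue plain dilinoleoyl PC/PE, and nobody knows which omitted components matter. Avoid palmitoyl-oleoyl substitutes too, because CORVET appears to need loose packing.
3. Extrude to 100 nm, since a different curvature could alter the lipid requirement.
4. Add one Vps21, as its GDI complex, per 1,000 lipids. Hold at 30 °C for 30 minutes with 1 mM GTP and 20 mM EDTA to exchange the nucleotide, then end the exchange with 25 mM magnesium chloride.
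5. Combine 100 nM CORVET with 0.17 mM lipid for 10 minutes at 27 °C. Include buffer-only and Rab-free tubes to reveal background settling and Rab-independent clumping.
6. Read fluorescence, pellet the clusters at 2,500 × g for 5 minutes, and read the supernatant. Record 1 − (after / before), which should clearly exceed both controls.
7. Before rejecting a batch, verify the PI3P content and the other lipids. A positive HOPS–Ypt7 tube shows only that the assay works, because HOPS tolerates membranes that CORVET does not.

Treat 10 mol% as a working level supported by limited evidence. To check it in our hands, compare 1, 5 and 10 mol%, setting PC to 47.6 minus the PI3P percentage.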